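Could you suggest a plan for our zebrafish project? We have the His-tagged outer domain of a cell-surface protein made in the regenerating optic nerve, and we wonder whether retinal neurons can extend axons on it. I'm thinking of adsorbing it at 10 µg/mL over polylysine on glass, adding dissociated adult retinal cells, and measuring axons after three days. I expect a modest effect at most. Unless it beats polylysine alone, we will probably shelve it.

A tie with polylysine would be too little reason to shelve it. Embryonic chick sensory neurons in sparse, serum-free culture grow equally long axons on bare glass and on the adhesion protein ALCAM, even though ALCAM supports their growth on a nonstick surface. Whether fish neurons share this behavior is unsettled, but if they do, your comparison could overlook a working protein.

Even the chick findings vary between labs, so start with a pilot scored on day three. Compare bare glass, polylysine alone, a laminin positive control, and your protein diluted in steps to well under 1 µg/mL.

A clear, graded difference from polylysine means that you can keep your coating method. Empty blanks with growth only on laminin mean that you should test the protein's binding and activity.

If either blank keeps pace and dose has little effect, confirm binding. Then try capturing the His tag on nickel-bearing glass blocked with polyethylene glycol. The same surface without protein must stay cell-free for all three days. Keep the project if axons grow there only with your protein.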